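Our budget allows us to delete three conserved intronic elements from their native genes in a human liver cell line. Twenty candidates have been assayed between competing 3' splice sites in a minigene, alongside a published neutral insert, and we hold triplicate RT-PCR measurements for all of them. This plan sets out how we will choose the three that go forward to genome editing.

Rerun the candidates with six to nine unrelated, length-matched controls before shortlisting. The published insert may contain an intronic element that suppresses the proximal site, so we could discard real suppressors and spend the budget on inert sequences resembling enhancers.

We will screen all controls and junctions for conserved intronic and exonic motifs, then measure distal / (distal + proximal) in triplicate, since screening misses some activity. Controls with both a motif and its predicted shift will be openly reclassified. We will rank candidates against the remaining average, favoring calls that survive comparison with the most suppressive remaining control. Editing will then test native function.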